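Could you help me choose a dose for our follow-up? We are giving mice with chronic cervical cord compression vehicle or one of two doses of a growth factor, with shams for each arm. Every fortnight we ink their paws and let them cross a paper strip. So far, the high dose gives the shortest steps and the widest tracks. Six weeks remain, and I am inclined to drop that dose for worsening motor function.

Keep the dose for now. A treatment can spare movement while heightening pain, and a mouse protecting sore paws leaves short, wide tracks too. Footprints could put your best dose last.

Add sensory testing to every remaining session, shams included. After an hour's acclimatization, count withdrawals to ten touches per paw with a 0.4 g von Frey filament. Average three tail flick latencies too, since heat sensitivity can change first.

Choose the dose using two endpoint tests, each relative to matched shams. Swimming unloads the paws, so measure distance over time in 25–30°C water during continuous swims clear of the walls. For rotarod, train slowly for 30 minutes daily over five days, then average three trials at 3.5–35 rpm, capped at 500 seconds. Don't train earlier, because the exercise might act as rehabilitation.

If the high-dose mice perform better but are more sensitive, suspect guarding and report the pain separately. If both performances are worse, your concern is supported. Evidence for guarding is limited, so check whether a non-sedating analgesic lengthens their steps.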